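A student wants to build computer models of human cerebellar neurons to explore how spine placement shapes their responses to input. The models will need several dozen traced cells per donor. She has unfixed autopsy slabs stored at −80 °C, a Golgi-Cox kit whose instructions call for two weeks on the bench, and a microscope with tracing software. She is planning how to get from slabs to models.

**What most threatens her models?**
Thawed, unfixed brain digests itself when warm. Bench incubation could leave only about a quarter as many traceable neurons as staining near 0 °C, and the models would inherit falsely low spine densities.

**What should she change?**
She should impregnate 3 mm pieces in chilled solution, in a dark ice-water bath, for about 30 days. Cold slows filling, so two weeks is too short.

**What must the models allow for?**
Distal dendrites may remain unfilled. Evidence is limited, so she should check reach against a warmer piece from the same slab.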